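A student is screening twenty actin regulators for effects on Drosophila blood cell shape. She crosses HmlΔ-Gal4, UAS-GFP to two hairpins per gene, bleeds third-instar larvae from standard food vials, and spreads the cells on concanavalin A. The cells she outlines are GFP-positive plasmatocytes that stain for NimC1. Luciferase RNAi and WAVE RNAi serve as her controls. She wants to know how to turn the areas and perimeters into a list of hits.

The measured cells are plasmatocytes, and that settles both the driver and the control. A shape phenotype requires that the hairpin be expressed long enough to deplete a protein, and that the outline depend on that protein.

In wasp-induced lamellocytes, her design would fail both conditions. HmlΔ-Gal4 is off in those cells and WAVE loss leaves them looking normal, so one would use Tep4-Gal4 with frl, Rac2 or Cdc42 controls. In plasmatocytes, HmlΔ-Gal4 is active through larval life, and WAVE activates Arp2/3 to build the lamellipodium. Both conditions hold, so she should keep her design.

The score follows from geometry. A disc has area πr² and perimeter 2πr, so C = 4π × area / perimeter² equals one. A cell that loses its lamellipodium becomes spiky, gaining perimeter relative to area, and C falls.

She should average C and area per larva, confirm that WAVE RNAi lowers C relative to luciferase RNAi, and call a hit when both hairpins shift a measure away from the negative control in the same direction.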